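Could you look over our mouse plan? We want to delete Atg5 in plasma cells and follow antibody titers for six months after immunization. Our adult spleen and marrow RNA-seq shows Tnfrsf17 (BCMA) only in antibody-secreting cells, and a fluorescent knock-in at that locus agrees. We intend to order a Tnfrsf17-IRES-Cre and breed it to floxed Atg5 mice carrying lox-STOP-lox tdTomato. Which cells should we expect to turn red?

Cre labeling records a cell's whole ancestry, because an excised STOP cassette stays excised in every descendant. Your RNA-seq and fluorescent knock-in show only recent expression, so neither can reveal an embryonic pulse.

Tnfrsf17 has such a pulse. Its transcripts appear at the 4-cell and early 8-cell stages and are gone in blastocysts. Expect essentially all leukocyte lineages and organ parenchyma to turn red, although plasma cells typically make up under 1% of spleen or marrow. I would proceed as follows.

1. Hold the order. For this gene and any replacement, inspect transcriptomes from oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae and blastocysts, then implantation and early post-implantation stages. Read each stage separately, since a negative blastocyst says nothing about what comes before or after it.

2. Treat Atg5 as potentially deleted throughout the body with constitutive BCMA-Cre. The evidence for ubiquitous labeling rests on one line and one sensitive reporter, and your allele may recombine less readily. PCR for the deleted allele in non-lymphoid tissue would tell you.

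3. Consider CreERT2 instead, induced in adulthood. Validate that line in its own right, including uninduced controls.

4. Whichever driver you build, examine its first reporter litter before expanding the colony. Compare blood and a tissue such as liver with those of Cre-negative reporter littermates. Broad labeling confined to carriers suggests embryonic activity. Labeling without inherited Cre suggests parental germline recombination or maternal carryover.

5. For simply identifying plasma cells, keep your direct reporter. Gate all fluorescent cells, confirm that they are CD138+TACI+, and stratify by isotype. Signal rises with maturity in IgG and IgM cells but is already high in IgA plasmablasts, and positivity does not establish longevity.

The choice of driver matters most, because with body-wide deletion you could not attribute a change in titer to plasma cells.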